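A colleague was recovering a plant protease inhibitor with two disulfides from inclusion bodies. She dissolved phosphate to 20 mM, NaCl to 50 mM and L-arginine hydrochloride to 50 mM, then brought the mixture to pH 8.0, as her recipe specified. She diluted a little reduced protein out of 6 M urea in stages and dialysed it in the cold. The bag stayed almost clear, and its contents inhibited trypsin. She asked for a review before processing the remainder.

Most people would begin by dissolving all the ingredients and setting the pH last, and for this buffer that is correct.

That order causes trouble when a recipe uses arginine free base. At 20–50 mM, the base lifts dilute phosphate from pH 8 to roughly 10–10.5. Limited evidence suggests that this alkalinity can help prevent aggregation, so one would compare corrected and uncorrected portions first. She used the hydrochloride, however, which produces no such rise. Her adjustment took no benefit away, and she can continue as follows.

1. Make the same buffer, adjusting it to pH 8.0 at the dialysis temperature once everything has dissolved. Prepare urea solutions fresh to limit carbamylation.
2. Stir the reduced protein on ice. Slowly double its volume three times, with buffer containing 2 M, 1 M and again 1 M urea. This takes the urea to 4, 2.5 and 1.75 M.
3. Add half a volume of urea-free buffer, aiming for no more than 0.5 mg/mL protein, since crowding encourages aggregation.
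4. Dialyse in the cold for about 16 hours, then against fresh buffer for 6–12 hours.
5. Read turbidity at 340 nm, centrifuge, and measure protein and inhibitory activity in the supernatant. Judge the batch by total activity, because a clear solution can contain misfolded protein.
6. Run a non-reducing gel to look for disulfide-linked oligomers.
7. Try an aliquot in the storage buffer before transferring the rest.

Many proteins refold well with arginine near pH 8, and her active pilot sample supports going ahead.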